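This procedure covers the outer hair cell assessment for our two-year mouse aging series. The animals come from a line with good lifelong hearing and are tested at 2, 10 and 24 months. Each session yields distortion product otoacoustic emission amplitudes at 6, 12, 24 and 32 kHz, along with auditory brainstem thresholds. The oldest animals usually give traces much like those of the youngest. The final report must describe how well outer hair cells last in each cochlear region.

Most people would first subtract young amplitudes from old ones and read a small difference as little cell loss. This can overstate survival severalfold. Emissions may look almost young when only about a quarter to a half of the local outer hair cells remain, particularly at low and middle frequencies. Brainstem thresholds can miss the loss too. Base the report on anatomy.

1. Set aside cochleae at all three ages, preferably from tested ears, so that structure and function can be paired. Include the ten-month group, because apical loss may already be visible.
2. Stain whole mounts with phalloidin and anti-myosin VI. Seeing both actin structures and cell bodies helps distinguish hair cells from scars.
3. Sample from apex to base, covering every reported region and logging distance from the apex. Take the most care here, because an intact base can coexist with a severely depleted apex.
4. Keep separate inner and outer hair cell tallies per 100 micrometers, because their fates can differ greatly. Count more fields in patchy areas so that one gap does not set the result.
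5. Report 100 × aged density / mean young density for each location. Take the young reference from this line, because strains start with different densities.
6. Set each survival value against the corresponding amplitude change. Resolve conflicts by reviewing the frequency map and nearby fields, and never reject a count merely because the emission is normal. Softer stimuli may uncover deficits, while scanning electron microscopy reveals the condition of the remaining bundles.

When no tissue is available, state that amplitudes held at the tested levels, that survival was unmeasured, and that major loss is possible. Do not describe local outer hair cell function as preserved.

The rough sizes above rest on males of a single strain. Do not use them as correction factors or extend them to acute injury or other species. Likewise, do not score a weak emission as cell death, because living cells can work poorly.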